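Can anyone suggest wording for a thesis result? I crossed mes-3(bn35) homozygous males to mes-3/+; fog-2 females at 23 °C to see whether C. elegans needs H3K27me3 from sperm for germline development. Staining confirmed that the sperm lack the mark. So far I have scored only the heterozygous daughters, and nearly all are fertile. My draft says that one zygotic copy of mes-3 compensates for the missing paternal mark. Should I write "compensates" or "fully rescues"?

Your mothers carry fog-2 rather than fem-2(ts), so neither phrase is justified yet. This sterility reportedly depends on maternal mes-3 heterozygosity together with homozygous fem-2(ts). With those mothers, expect roughly three quarters of heterozygous offspring to be sterile despite their functional copy. Suspect your maternal background and temperature first, and do not assume that warmth strengthens the phenotype.

Repeat your cross beside a positive control from mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. Put L4s at 24 °C and collect their GFP-positive daughters, checking that they cannot self. Mate these to GFP-negative males raised at 15 °C, with heterozygous brothers as control fathers. Keep matings and offspring at 15 °C. Score homozygous and heterozygous adult hermaphrodites separately across three or more independent experiments.

Once unmarked sperm give high sterility and controls give little, vary the feminizing mutation and rearing temperature separately, keeping the mothers' temperature history fixed. This matters because the background requirement is unexplained and lightly supported. For now, write that heterozygous offspring of mes-3/+; fog-2 mothers were fertile at 23 °C.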